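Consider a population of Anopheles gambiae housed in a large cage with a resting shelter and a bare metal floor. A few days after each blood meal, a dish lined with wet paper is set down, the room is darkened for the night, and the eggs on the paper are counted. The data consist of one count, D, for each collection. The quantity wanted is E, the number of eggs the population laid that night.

Suppose each egg lands either on the dish or on the floor. With F floor eggs, E = D + F. Defining capture as c = D / (D + F) gives D = cE. Hence D estimates E only when c approaches one, and D alone cannot distinguish poor laying from poor capture.

The dish occupies under one percent of the floor, so high capture requires females to seek it out. In darkness they often lay on the metal, which probably resembles water. Repeating the collection does not average away that bias.

To raise c, make the dish distinct. General twilight falls on dish and floor alike, whereas a narrow beam favours the dish. Therefore place it near the shelter and direct a dim lamp at it through all the dark hours.

This explanation is untested, so measure the effect. If precleaned patches of total area a collect n eggs on a floor of area A, then F ≈ nA/a and E ≈ D + nA/a. Alternate lamp levels, including none, and choose the faintest that keeps c high.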